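Can an ingredient matter without doing its usual job? A carrier protein normally passes the tag ubiquitin to an enzyme. With the truncated enzyme HUWE1, even a carrier unable to hold ubiquitin can promote tagging, for unexplained reasons. Simply omitting it wrongly suggests that it carries the tag.

Delivery particles containing a tagged protein are measured by the light they generate in an assay. Untagged particles also generate some, possibly by weakly activating the detection enzyme, and buffer blanks miss it. Both controls discard the whole object when only one feature is in question.

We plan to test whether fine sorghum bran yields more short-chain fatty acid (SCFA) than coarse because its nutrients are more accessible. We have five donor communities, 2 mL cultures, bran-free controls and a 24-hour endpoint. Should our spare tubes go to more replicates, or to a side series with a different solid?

The parts match as follows.

| Object | Feature tested | Revealing substitute |
|---|---|---|
| Carrier protein | Carrying ubiquitin | Inactive carrier |
| Delivery particle | Tag | Untagged particle |
| Bran | Food | Inert bead |

Replicates would sharpen the size difference while leaving any physical contribution counted as nutrition. Beads that feed nothing can modestly increase SCFA, fine more than coarse, even after 24 hours in 5% glucose. The literature is mixed, so this needs checking in your own cultures.

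Choose the side series. Use washed glass beads matching both bran sizes, at several masses from 0 to 500 mg. Beads remove the food that the readout depends on, so give every tube in the series 5% glucose. Compare fine-minus-coarse differences within donors at similar surface area, and never subtract a 500 mg bead effect directly from a 20 mg bran effect.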